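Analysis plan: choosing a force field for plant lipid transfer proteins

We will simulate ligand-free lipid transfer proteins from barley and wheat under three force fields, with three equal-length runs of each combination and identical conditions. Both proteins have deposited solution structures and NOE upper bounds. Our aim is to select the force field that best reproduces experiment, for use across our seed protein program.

Because NOEs reflect an ensemble, scoring individual runs would penalize those that sample different conformations. We will therefore pool replicates first: R = [mean(r^−p)]^(−1/p), where r is each run's distance averaged with that exponent. We will use p = 3 for windows up to roughly the tumbling time and p = 6 for much longer ones. The score will be max(0, R − bound) averaged over all restraints, with pseudoatom corrections applied once.

Large violations concentrated on one residue will trigger an assignment check. Justified corrections will apply to all force fields, with both versions reported.

Two related proteins cannot represent between-protein variation, so we will extend the panel to dozens of diverse monomers. We will also assess J-couplings, hydrogen bonds, surface areas, radius of gyration, secondary structure and size-normalized RMSD.

Mixed-effects models will treat force field as fixed and protein as random, adding nested replicates for per-run metrics. Likelihood-ratio tests will precede pairwise comparisons with false discovery rate control. We will report effect sizes, conflicting metrics and sensitivity to omitting each protein and replicate.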